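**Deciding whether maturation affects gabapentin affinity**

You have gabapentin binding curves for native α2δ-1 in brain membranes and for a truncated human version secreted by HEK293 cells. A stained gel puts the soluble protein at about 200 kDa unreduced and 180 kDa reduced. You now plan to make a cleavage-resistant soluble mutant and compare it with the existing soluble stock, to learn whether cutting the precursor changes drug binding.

A quick comparison could wrongly conclude that cleavage has no effect, because both soluble proteins may be uncleaved. This construct can drop 20 kDa on reducing gels without losing δ, and it binds gabapentin uncut. Verify the stock before making the mutant. Probe reduced and unreduced lanes with anti-δ, and measure intact mass under both conditions. True processing removes δ from the main band and subtracts roughly 11 kDa plus glycans. If the fully reduced species retains both signal and mass, your stock is mostly precursor, and you still need a demonstrably cleaved comparator.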